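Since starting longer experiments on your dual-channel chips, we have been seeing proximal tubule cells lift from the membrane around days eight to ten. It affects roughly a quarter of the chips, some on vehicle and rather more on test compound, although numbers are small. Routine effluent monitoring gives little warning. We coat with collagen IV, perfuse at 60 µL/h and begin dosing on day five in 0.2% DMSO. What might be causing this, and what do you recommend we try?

The most likely cause is weakening attachment as the coating is remodelled and the monolayer becomes crowded. Losses on vehicle point to a culture problem, though your compound may add to it. Neither 0.2% DMSO nor 60 µL/h would normally cause this.

We would first strengthen the coating. Use freshly prepared surface activation reagent if your membrane is PDMS, then coat overnight at 37 °C with 50 µg/mL collagen IV plus 100 µg/mL Matrigel. If cells pile up before lifting, seed about 25% fewer and reduce serum or EGF after confluence.

Bubbles or pressure surges during reservoir changes are the next suspects. Equilibrate medium with warm incubator gas, restart flow gently and check that both outlets deliver their expected volumes.

Daily imaging from day six should separate these causes. Live sheets peeling from the edges suggest poor adhesion, sudden bare patches after handling suggest bubbles, and rounding or death before lifting suggests toxicity. Cells that detach alive release little LDH, so a tracer permeability assay may give better warning.

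Compare the current and new coatings on vehicle through day twelve, ideally with at least eight chips each, before retesting the compound. At that retest, compare live/dead counts in spare treated and vehicle chips just before lifting usually starts, since effluent KIM-1 can stay flat even when a compound is killing cells. If lifting persists, start dosing on day three, provided the barrier is established, and send us images and chip lot numbers so we can investigate.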